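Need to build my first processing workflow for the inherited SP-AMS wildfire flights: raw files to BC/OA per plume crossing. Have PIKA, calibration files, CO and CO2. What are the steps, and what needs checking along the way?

Get one flight working, then script the rest.

1. Establish the vaporizer configuration, since laser-only data cannot give total OA.
2. Load files in SQUIRREL, separate laser states, and check m/z calibration, baselines and airbeam.
3. Check peak shape and width in PIKA, then fit organics and carbon clusters through C25+.
4. Correct for gas-phase CO2, checking against filter periods.
5. Apply ionization and collection efficiencies, watching for calibration drift. Take OA from the same laser-on periods as BC, since mixing modes can inflate BC/OA.
6. Constrain C1+ using C3+ and the calibrant's ratio, because organics inflate C1+. Sum only C1+ to C4+ for BC and its calibration, since smoldering smoke can give spurious C5+ and larger clusters, probably by laser charring.
7. Align timestamps to CO, define crossings and subtract adjacent backgrounds.
8. Divide integrated excess BC by integrated excess OA.

Finally, plot BC/OA against modified combustion efficiency, ΔCO2/(ΔCO2 + ΔCO). They should generally rise together. Flag crossings dominated by larger clusters, and check against any filter elemental carbon data, since the cutoff is uncertain in aged plumes.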